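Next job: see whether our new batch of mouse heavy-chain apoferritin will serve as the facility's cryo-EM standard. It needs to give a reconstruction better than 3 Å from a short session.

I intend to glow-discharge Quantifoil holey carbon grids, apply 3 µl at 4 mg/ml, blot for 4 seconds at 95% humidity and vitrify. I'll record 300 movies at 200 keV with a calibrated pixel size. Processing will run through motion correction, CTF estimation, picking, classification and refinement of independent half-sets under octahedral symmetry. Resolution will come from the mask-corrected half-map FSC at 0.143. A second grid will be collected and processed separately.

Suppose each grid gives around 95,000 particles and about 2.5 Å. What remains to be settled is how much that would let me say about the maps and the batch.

That result would let me say that both maps reach a global resolution of about 2.5 Å and that the batch passes as the facility standard. It would have beaten the 3 Å requirement twice, from only 300 movies each time.

The resolution estimate is sound because the half-sets are refined independently and the FSC is corrected for correlation introduced by the mask. The calibrated pixel size makes the scale reliable, and a separately collected and processed second grid shows that the result did not depend on one lucky preparation.

A global FSC averages over directions, so could preferred orientation leave the maps much worse along one axis? For that to happen, whole regions of Fourier space would have to remain poorly sampled. Apoferritin is a nearly spherical shell with little tendency to present a single face, and octahedral symmetry makes each image contribute in 24 equivalent orientations. Even a favoured view is therefore spread across several intersecting planes, and a modest spread of views fills the gaps between them. The three perpendicular fourfold axes are also equivalent, so the map cannot be sharp in x and y but smeared in z. With 95,000 particles, giving roughly 2.3 million subunit copies per grid, any realistic orientation bias is far too weak to threaten the 3 Å criterion.

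I would expect essentially isotropic maps with a continuous backbone and clear density for most side chains. I can accept the batch and record the benchmark as about 2.5 Å from 300 movies and 95,000 particles at 200 keV, together with the 4 mg/ml concentration and blotting conditions, for comparison with future sessions.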